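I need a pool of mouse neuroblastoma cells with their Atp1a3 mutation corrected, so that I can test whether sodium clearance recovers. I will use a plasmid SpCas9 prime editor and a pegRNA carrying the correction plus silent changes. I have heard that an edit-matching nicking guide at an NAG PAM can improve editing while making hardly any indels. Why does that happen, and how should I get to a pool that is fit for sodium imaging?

The effect is real for at least one target in a mouse cell line. With plasmid delivery and silent changes, editing is around 40% higher in relative terms than without a nicking guide, and indels remain well below 1%.

A second nick is meant to encourage repair of the unedited strand, and SpCas9 does recognize NAG weakly. Why the indels are so scarce is unsettled. An edit-matching, or PE3b, guide is designed to nick mostly after editing, which might explain it. So might the site and edit design, or a weak nick close to the first. Your choice therefore has to come from sequencing.

1. Write out the edited allele, including the silent changes. Look for edit-matching guides that nick the unedited strand at both NGG and NAG PAMs. The usual NGG-only search could leave you with just PE3 guides, which also nick unedited DNA and risk more indels.
2. Screen those candidates alongside your NGG PE3 guides. Set an indel limit beforehand, since disrupted pump alleles could obscure recovery.
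3. Make the deciding comparison in your neuroblastoma cells with your own transfection method. Run the NAG guide, the best NGG guide and a non-targeting guide in triplicate, with the same editor, pegRNA and total amount of guide.
4. Sequence for correction and indels, reading both against untreated cells. Take the highest correction within your limit, even if it comes without a second nick.
5. If editing is clean but low, try dead guides, with 14–15-base spacers designed to bind without cutting, about 30–60 bases from the pegRNA on either strand. The best give about 1.2- to 2-fold more correction, but require a third guide and their own screen. They can still direct cutting of purified DNA, so measure indels again if you add one, and also if you move to sustained expression.

Make your imaging pool with the combination that corrects most within your indel limit.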